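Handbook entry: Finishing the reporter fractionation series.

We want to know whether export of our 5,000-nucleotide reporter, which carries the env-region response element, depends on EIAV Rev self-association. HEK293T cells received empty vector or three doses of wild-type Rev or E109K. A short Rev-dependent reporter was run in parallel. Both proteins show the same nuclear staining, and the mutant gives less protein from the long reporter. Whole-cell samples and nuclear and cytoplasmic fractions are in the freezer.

A hasty report could blame multimerization for a loss caused by Rev being in the wrong compartment. That happens with unmodified L95D, which loses nuclear localization and needs a C-terminal SV40 nuclear localization signal to be informative. This series uses E109K, and its staining matches wild type. Proceed with the ordinary comparison and the existing constructs.

1. Blot for Rev at each dose, because a shortage of mutant protein could also reduce export.
2. Confirm weakened self-association by co-immunoprecipitating differently tagged copies. Expect some interaction to remain, since E109K is a partial defect.
3. Check the fractions with nuclear and cytoplasmic markers, because leaking nuclei make retained RNA look exported.
4. Quantify unspliced reporter in cytoplasmic, nuclear and total RNA. Examine all three, since poor export can lower total RNA, probably through nuclear decay. A cytoplasmic-to-nuclear ratio alone may understate the loss.
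5. Compare mutant with wild type at each dose, separately for each transcript. Use that transcript's empty-vector sample as its baseline, so that export occurring without Rev is not credited to the mutant.
6. Compare the two reporters. A clearly greater deficit on the long one supports dependence on multimerization. Failure on both suggests a general defect. Normal export of both would leave the question open, because residual self-association might suffice.
7. Record the conclusion with the response element and the exported length, including retained introns. Longer RNAs tend to depend more on multimerization, but no universal cutoff exists, so the finding belongs to this reporter.

The length trend rests on limited evidence, mostly from overexpression, and has not been separated from the number of inhibitory RNA elements. Repeat the comparison if the reporter is redesigned.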